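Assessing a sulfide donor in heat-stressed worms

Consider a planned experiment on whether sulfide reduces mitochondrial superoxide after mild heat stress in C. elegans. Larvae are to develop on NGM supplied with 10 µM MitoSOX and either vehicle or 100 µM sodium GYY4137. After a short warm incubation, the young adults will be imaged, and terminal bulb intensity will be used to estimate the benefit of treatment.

The customary analysis takes the loss of brightness relative to vehicle as a loss of superoxide, which assumes that the probe works equally well on both plates. Sodium GYY4137, however, can quench MitoSOX on the agar. The mechanism is unresolved, and although superoxide may really decline, faint worms cannot demonstrate it.

Compatibility is therefore tested first, on seeded plates without worms. Donor and vehicle plates are each prepared with and without dye, following the experiment's mixing order and incubation, including the warm period. For each treatment, calculate:

Corrected signal = fluorescence with dye − fluorescence without dye

A smaller value for the donor indicates interference. Matching values permit co-exposure, provided that near-background worm readings are confirmed another way.

After a failed test, the first alternative is to treat, wash, and stain on donor-free plates. Vehicle worms briefly exposed to donor before washing serve as a carryover control. This remedy is unproven, as internalized donor may interfere and treatment effects may subside. When the donor fails the test, exclude the co-exposure data and validate either separate staining or an independent redox sensor with it.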